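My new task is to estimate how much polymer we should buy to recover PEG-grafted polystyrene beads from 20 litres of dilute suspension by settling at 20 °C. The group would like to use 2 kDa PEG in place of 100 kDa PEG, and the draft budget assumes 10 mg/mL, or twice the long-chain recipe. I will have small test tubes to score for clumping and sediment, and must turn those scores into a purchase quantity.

The mass of free PEG that flocculates these beads depends strongly on chain length. Chains of 2–8 kDa appear to need perhaps 40–50 times as much as 100 kDa chains, so the budgeted dose might recover nothing. That factor is too rough to order from, and I need a measured dose.

First, I'll prepare 2 kDa PEG at 300 mg/mL and beads at twice the concentration they will have in the final batch, since onset depends on bead concentration too.

Second, I'll put 500 µL of beads in each of five tubes, add 0, 50, 133, 267 or 500 µL of stock, and make each up to 1 mL with water. That gives 0, 15, 40, 80 and 150 mg/mL. Three more tubes will get 100 kDa PEG at 1, 3 and 6 mg/mL, to show that the beads can flocculate.

Third, I'll hold them all at 20 °C, because warming can undo the flocs. I'll record both microscopy and sediment for up to two weeks, as the long-chain tubes can take that long. The microscope will locate the start of clustering, while the sediment will tell me which doses are useful for recovery.

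Fourth, I'll compare the tubes. If 15 mg/mL clusters and the blank stays dispersed, I don't need a large multiplier. If only the long chains work, my first move will be a stronger stock and doses up to about 300 mg/mL. I'll then refine around the lowest dose that clusters, continue upward to one that settles well, and dilute those flocs below onset to check that the beads come apart again.

Finally, I'll calculate the mass in grams as the dose in mg/mL times the final volume in litres. For a final 20 litres, 150 mg/mL would mean 3 kg, against the budgeted 200 g. I'll base the order on the lowest dose that settles the beads well, counting any volume the stock adds.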